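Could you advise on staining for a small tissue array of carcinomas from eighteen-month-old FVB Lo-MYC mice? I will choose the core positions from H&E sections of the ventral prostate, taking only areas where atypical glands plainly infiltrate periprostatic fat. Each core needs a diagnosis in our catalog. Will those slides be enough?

Yes, H&E is enough. Extra stains matter in Lo-MYC when a cribriform gland has lost most of its smooth muscle actin sheath without clearly entering stroma, since calling that gland cancer risks an overcount. Your cores will all come from glands plainly infiltrating fat, which shows invasion directly. A basal cell stain would only confirm the diagnosis. Circle the infiltrating glands, align each slide with its block, punch the marked areas, and catalog the cores as carcinoma.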